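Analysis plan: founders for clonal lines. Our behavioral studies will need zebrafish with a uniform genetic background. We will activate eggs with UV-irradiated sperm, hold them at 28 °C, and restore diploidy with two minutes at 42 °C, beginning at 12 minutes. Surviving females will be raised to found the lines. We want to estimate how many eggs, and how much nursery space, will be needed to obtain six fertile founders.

The 12-minute start misses a brief peak in heat tolerance at 18 minutes, so the egg budget should not be fixed yet. Among gynogenetic diploids that look normal at one day, roughly six in ten inflate a swim bladder after an 18-minute shock, against four in ten after a 12-minute shock.

We will not scale our founder estimate by that ratio. It describes embryos already selected, and whether each egg becomes more productive is unsettled. Nor can we count on those larvae reaching adulthood more often.

Several clutches will each be shared equally among shocks at 12, 16, 18, 20, 22 and 24 minutes. For each group we will record eggs treated, normal one-day embryos, larvae with swim bladders and fertile adult females, checking ploidy in sampled embryos by chromosome spreads. Times will be compared within clutches, with eggs treated as the denominator.

Larvae per egg will set nursery space, and six divided by fertile females per egg will give the expected egg requirement. We will move to 18 minutes, or close to it, if it yields more healthy diploids per egg and that lead survives rearing. Failing that, we will budget for 12.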